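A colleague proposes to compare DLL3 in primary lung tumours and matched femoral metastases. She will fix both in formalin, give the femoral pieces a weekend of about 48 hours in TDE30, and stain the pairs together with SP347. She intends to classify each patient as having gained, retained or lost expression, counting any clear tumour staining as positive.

Matching patients does not match processing, so apparent gains and losses could both be artificial. Cell blocks lose true DLL3 signal under this treatment. Negative cells can also acquire membranous staining, a less secure finding because it is unquantified and limited to A549. Neither has been confirmed in skeletal specimens, but she cannot assume that whatever survives acid is real.

I recommend Kristensen solution, made from equal parts 8 N formic acid and 1 N sodium formate, as up to two days in it produces no detectable loss in cell blocks.

She should also test her chosen process. After 24 hours in formalin, known negative and low-positive tissues should be split, with one half spared and the other decalcified for the full weekend. Both get SP347 and a negative reagent control. A newly stained negative undermines apparent gains, and a faded low-positive undermines apparent losses. Should TDE30 fail and she wish to keep it, she can try 1–2 hours, but must retest.

I would approve the comparison once both controls are unchanged. Until then, pairs with membranous-only, weak or negative metastases should remain unclassified.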